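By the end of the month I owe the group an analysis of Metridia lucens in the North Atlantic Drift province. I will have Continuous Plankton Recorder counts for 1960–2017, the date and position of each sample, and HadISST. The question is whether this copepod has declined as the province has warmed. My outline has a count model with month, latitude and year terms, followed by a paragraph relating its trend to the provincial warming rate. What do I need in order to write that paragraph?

I need the temperature trend of the water that was sampled. In this province, the trend at recorder locations differs from the province-wide trend, even after adjustment for latitude and month. Sampled temperatures can stay flat or fall while the province warms. My outline could therefore blame a decline on warming that these samples never showed.

The warming signal is only about 0.01–0.02°C per year, and differences between places and seasons far exceed decades of it. Changes in sampling can easily hide it, and my regression adjusts only for the terms I include. Routes drifting in longitude toward colder water are one possible explanation, and uneven coverage of warm and cool decades is another. The comparison I need works whatever the cause.

1. I will fix the province boundary and period. The Drift is suitable, whereas I would skip a province that was largely ice-covered or extended far beyond the survey.
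2. I will match each sample to its 1° HadISST cell and month. Those cell-months form my first dataset.
3. I will take every cell-month in the province for 1960–2017 as my second, using the same product so that only coverage differs.
4. I will fit both with temperature = month effect + a × (latitude − mean latitude) + b × (year − 1960) + Normal error.
5. I will compare b and its 95% interval between the fits. Matching seasonal cycles and latitude gradients do not guarantee matching year trends, and a constant offset does not change a trend, so I will judge by b.

Agreement would let me use the provincial rate, but here I expect the slopes to differ. That would neither prove the Metridia trend biased nor give me a correction for it. As the cautious first step, I will then give both temperature slopes and describe the result as the trend in Metridia in the recorder samples, without calling it a province-wide response to warming.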